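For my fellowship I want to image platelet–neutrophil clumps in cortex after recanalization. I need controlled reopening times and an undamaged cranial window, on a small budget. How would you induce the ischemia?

I'd use transient intraluminal filament MCAO in mice with a previously implanted cranial window. You choose the reopening time by withdrawing the filament, the neck approach leaves the window untouched, and consumables are cheap. It also reliably produces platelet and neutrophil interactions during reperfusion.

Implant a 3–4 mm window over lateral somatosensory cortex three to four weeks beforehand so that surgical inflammation settles. Placed too medially, it will mostly show cortex protected by anterior cerebral collaterals. For mice around 25 g, use a silicone-coated filament with a 0.21–0.23 mm tip, starting with 45–60 minutes at 37°C and appropriate analgesia. Enter through the external carotid so that you can restore common carotid flow. Confirm a drop of at least 70–80% and subsequent reflow with borrowed Doppler or speckle equipment.

Image the same vessels at baseline and about 1, 4 and 24 hours after reopening. Label platelets with a nonblocking fluorescent anti-GPIbβ antibody and neutrophils with a few micrograms of fluorescent anti-Ly6G, since high doses deplete them. Add dextran to show plasma flow. Rhodamine 6G is cheaper for pilots, but labels both platelets and leukocytes. Include windowed shams, and check that your headplate lets the mouse lie supine for surgery.

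The main alternative is distal MCA compression with a microclip or blunt micropipette. It gives timed reopening, cortical infarcts and better survival, but needs a second opening near your window. Choose it if you need long follow-up or want to capture the first seconds of reflow. Local thrombin injection followed by tPA is better if your question concerns thrombolysis, although reopening time varies. I'd avoid standard photothrombosis, which directly activates platelets and reopens poorly, and endothelin-1, which is unreliable in mice.

For the fellowship, present the filament as a model of thrombectomy, and pilot five or six mice to show that the cortex under your window becomes ischemic and reperfuses.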